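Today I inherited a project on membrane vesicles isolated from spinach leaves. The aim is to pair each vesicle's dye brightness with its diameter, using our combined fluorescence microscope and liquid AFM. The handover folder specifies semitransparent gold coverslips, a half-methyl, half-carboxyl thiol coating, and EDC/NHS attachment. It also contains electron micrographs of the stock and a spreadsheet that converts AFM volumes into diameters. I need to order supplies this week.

I should begin with thin mica, coated with 0.01% poly-L-lysine and then 0.2% glutaraldehyde, before adding vesicles in amine-free buffer. Each incubation gets half an hour and a PBS wash.

Avoiding the polycation is tempting, but the specified gold coating will probably catch fewer vesicles and flatten them more. It might halve my diameters through breakage or biased capture, which the spreadsheet cannot reverse.

I have no direct evidence for plant vesicles, so I'll test both supports on this stock and let agreement with the electron micrographs decide.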